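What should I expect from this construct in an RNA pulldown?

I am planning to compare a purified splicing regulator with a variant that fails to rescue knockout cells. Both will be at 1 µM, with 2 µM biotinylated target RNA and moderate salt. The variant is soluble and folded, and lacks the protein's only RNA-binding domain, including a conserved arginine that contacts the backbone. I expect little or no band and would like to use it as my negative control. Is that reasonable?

Best answer: Yes, that is the right expectation.

Predicting an empty lane is risky when a mutant loses just one contact from a long RNA-binding channel. Such a protein can give a band close to wild type at micromolar concentrations, even if it works badly in cells. Those point mutants behave differently in different labs' hands, and need checking locally before anyone calls them non-binders.

Your construct is missing its only RNA-binding domain. The entire binding surface has gone along with that arginine, so you have a direct structural reason to expect background recovery, quite apart from the failed rescue.

Set up the experiment in the normal way. Incubate equal molar amounts of full-length and deleted protein with the RNA beads, include your routine beads-only samples, wash everything identically, and run inputs beside eluates. Remember that the shorter protein will migrate faster. If you detect by western blot, choose a tag or epitope present in both.

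Go ahead with the deletion as your negative control.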